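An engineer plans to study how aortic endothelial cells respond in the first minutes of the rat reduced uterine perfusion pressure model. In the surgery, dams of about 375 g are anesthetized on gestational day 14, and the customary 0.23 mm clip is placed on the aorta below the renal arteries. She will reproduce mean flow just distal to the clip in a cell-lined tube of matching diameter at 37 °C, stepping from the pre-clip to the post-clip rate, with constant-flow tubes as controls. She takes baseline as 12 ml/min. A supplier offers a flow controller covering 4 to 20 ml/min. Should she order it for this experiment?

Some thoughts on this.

The controller covers the 12 ml/min baseline, so the decision rests on the flow just after clipping. The familiar figure for this model is a reduction of about 40%, which would suggest roughly 7 ml/min, comfortably in range. But that figure describes uterine perfusion pressure, usually in an established preparation. She needs aortic flow in the first minutes, before collateral vessels enlarge or maternal pressure rises. Even the collateral supply available immediately can support downstream pressure while bypassing the segment she wants to copy.

Can I estimate the flow from geometry? The aorta is roughly 1.5 mm across, and the clip flattens it into a 0.23 mm gap that must also hold two thicknesses of wall. If each is 0.07 to 0.1 mm, the remaining slit is only about 0.03 to 0.09 mm high. Its viscous resistance varies with the inverse cube of that height.

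Taking a slit 2 mm wide and 1 mm long, with ordinary blood viscosity, I get roughly 4 to 100 mmHg per ml/min. The downstream bed offers about 8, from 100 mmHg divided by 12 ml/min. In series, those give flows from about 8 down to 1 ml/min, before entrance and exit losses lower them further. The dimensions are uncertain, but much of that range lies below the controller's minimum, and a fairly large dam makes a tight fit more plausible.

Temperature and tube diameter are already matched, and constant-flow controls handle drift. None of those helps if the step itself is too shallow. The controller can deliver at most a two-thirds reduction, whereas the real one could approach 90%.

I would not order it for this experiment, because I think the immediate flow is more likely than not to fall below 4 ml/min. She should measure flow just distal to the clip in a few dams during placement, then choose a controller to match, expecting to need stable delivery down to about 0.5 ml/min.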